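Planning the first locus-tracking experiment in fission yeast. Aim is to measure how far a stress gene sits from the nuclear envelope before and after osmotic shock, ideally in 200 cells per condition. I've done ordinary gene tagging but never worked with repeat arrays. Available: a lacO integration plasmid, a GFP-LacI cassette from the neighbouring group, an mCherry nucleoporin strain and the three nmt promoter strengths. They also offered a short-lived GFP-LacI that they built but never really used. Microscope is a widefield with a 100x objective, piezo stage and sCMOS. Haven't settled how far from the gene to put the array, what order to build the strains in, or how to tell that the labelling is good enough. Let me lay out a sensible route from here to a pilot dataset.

I'll put the array about 5 kb from the gene, in an intergenic stretch clear of promoters and noncoding RNAs. The easiest route is to insert ura4 there by ordinary PCR targeting, then target the lacO plasmid to that marker. I'll grow the plasmid in a recombination-deficient strain at 30°C and check array length by digest, then by Southern blot in several integrants.

Meanwhile, I'll combine ordinary GFP-LacI with the mCherry nucleoporin, crossing the array in last. If the cassette's own promoter is too bright, I'll try nmt81, then nmt41, in EMM, allowing about 20 hours without thiamine. I'll skip the short-lived version, because LacI lets go of DNA slowly and degrading it can empty operators, leaving a much dimmer spot at the same background.

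Labelling is good enough if about 90% of interphase nuclei show one clear spot, cells without the array show none, and growth and stress induction by RT-qPCR match the parent. If spots stay faint despite an intact array, I'll try GFP at LacI's C-terminus, away from the DNA-binding domain.

For the pilot, I'll image lectin-mounted cells before and about 15 minutes after adding 1 M sorbitol, with a medium-only control. I'll start with 0.2 to 0.3 µm steps through the nucleus and correct colour offsets with beads. I'll score G2 cells with spots near the nuclear equator, imaging around 500 to keep 200.

Osmotic shock shrinks nuclei, so I need distance both in microns and relative to each nucleus's radius. Once that works, I'll repeat with three independent cultures.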